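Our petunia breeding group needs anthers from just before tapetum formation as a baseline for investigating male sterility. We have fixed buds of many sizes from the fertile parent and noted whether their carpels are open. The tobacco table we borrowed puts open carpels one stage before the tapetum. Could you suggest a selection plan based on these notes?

First test whether open carpels tell you anything about the tapetum. In short-day tobacco, closure is so slow that the inner tapetum precedes fusion by about two days, despite the table. Petunia's timing may differ.

Section buds across your size range. In each, measure pistil length and record carpel fusion, inner tapetum and outer tapetum separately. Order the records by length, keeping any that disagree with the table. If open carpels occur both with and without a tapetum, abandon that criterion. Take your baseline from pistil lengths below the first appearance of the inner layer.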